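Dear Imani,

A botanist would naturally assume that if a drug leaves the number of side roots unchanged, it hasn't affected branching. Yet seedlings moved onto fluridone branch more on the root they already had, and less on what grows afterwards. Any total can conceal two large effects if their signs differ. I thought of this on reading your proposal.

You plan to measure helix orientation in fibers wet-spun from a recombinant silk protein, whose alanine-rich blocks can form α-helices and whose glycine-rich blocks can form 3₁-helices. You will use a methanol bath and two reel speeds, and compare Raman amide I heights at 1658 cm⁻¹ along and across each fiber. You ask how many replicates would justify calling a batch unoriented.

Your two helices correspond to the old and new root, and that peak is the total count. Aligned α-helices favor the parallel spectrum, while aligned 3₁-helices favor the perpendicular one about as strongly. They probably cancel in one natural silk. In your material this is only a suspicion, but if it holds, more replicates would just tighten the error bars around a misleading zero, and you would reject well-ordered fibers.

The botanist can mark the root and count each zone. Your helices share a laser spot, so you need bands that balance differently. Run a pilot covering 1150–1750 cm⁻¹, fit the polarizations jointly, and calculate (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹ too, remembering that 1241 includes β-sheet. Use about 15 refits from perturbed starting values to gauge fitting error, and the scatter between fibers in these bands to choose your replicate number. Describe a batch as consistent with random only when they and amide I all sit tightly around zero.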